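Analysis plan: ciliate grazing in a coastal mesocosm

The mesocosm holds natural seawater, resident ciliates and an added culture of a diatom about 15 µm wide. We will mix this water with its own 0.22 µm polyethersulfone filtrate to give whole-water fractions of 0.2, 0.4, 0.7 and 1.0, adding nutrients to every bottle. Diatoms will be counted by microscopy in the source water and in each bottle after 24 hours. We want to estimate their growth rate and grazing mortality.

Starting abundances need adjusting when the counted cells can cross the membrane, as about a tenth of coastal prokaryotes do, especially the smallest. Here we count only diatoms nearly seventy times wider than the pore rating, so the filtrate will contribute none.

We will therefore use the ordinary starting value, N₀ = N × D, where N is the source count and D is the whole-water fraction. We will calculate ln(Nₜ/N₀)/t for each bottle and regress it on D. The intercept estimates growth, and the slope, with its sign reversed, estimates grazing mortality.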